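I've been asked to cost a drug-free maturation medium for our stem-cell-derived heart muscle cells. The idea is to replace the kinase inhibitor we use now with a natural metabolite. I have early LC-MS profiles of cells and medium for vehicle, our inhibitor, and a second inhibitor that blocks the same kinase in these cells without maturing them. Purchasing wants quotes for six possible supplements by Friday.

My quotes are useless if I choose the wrong six. Sorting by biggest increase could fill the order with irrelevant kinase responses. I'll favor metabolites that our inhibitor moves away from both controls while the second inhibitor resembles vehicle, whichever way they move. Something the cells lose might be a signal they're releasing, diluted below the software's cutoff. So I'll integrate every candidate in the raw medium files without that cutoff, promoting rises and keeping nondetections. A drop could also be plain consumption, so I'll budget for dose, maturation and viability tests before any bulk order.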